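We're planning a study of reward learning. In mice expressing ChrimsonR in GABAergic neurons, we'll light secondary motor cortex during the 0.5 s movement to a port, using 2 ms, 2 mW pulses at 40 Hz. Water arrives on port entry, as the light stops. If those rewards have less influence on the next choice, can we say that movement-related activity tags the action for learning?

Not yet, because a second candidate process starts exactly where your manipulation stops. An intervention can keep acting after it is withdrawn, for longer than the kinetics of its parts imply, and so disrupt both processes.

Your mice might receive their water with cortex still suppressed. A failure to process the reward would then pass for a failure to tag the action.

Fast trains can leave just such inhibition in this preparation, for reasons nobody has established, whereas about 10 Hz with your pulses can already silence it. Compare 5, 10, 20 and 40 Hz with an optrode in awake, expression-matched mice. Use the lowest rate that suppresses nearly all firing, and verify that recovery occupies very little of the reward period. Repeat this for any other target, starting at 20 Hz in the superior colliculus.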